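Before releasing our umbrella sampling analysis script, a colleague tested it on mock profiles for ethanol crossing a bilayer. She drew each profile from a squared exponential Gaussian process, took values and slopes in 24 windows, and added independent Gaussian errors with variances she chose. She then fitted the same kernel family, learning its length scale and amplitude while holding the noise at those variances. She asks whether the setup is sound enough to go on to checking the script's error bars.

Keep the noise fixed at the known variances and go on to the error bars.

Fixed noise causes trouble when residuals contain more than the stated sampling error. Real simulations bring numerical error, unmodeled correlations and features that the kernel describes poorly. A fit with no allowance for these may shorten its length scale to follow them. For such data, one should infer a noise variance for histogram values and another for mean forces along with the kernel.

Here, however, the profiles come from the very kernel family being fitted, and the added errors are independent with exactly known variances. There is no further discrepancy for extra noise parameters to absorb. Her model matches the process that made the data.

She can therefore finish the test as planned. She should fit many mock profiles, give each estimate and its true curve the same zero of energy, and count how often the 95% intervals contain the truth. Coverage near 95% would support the implementation, although it would not establish coverage on molecular dynamics data.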